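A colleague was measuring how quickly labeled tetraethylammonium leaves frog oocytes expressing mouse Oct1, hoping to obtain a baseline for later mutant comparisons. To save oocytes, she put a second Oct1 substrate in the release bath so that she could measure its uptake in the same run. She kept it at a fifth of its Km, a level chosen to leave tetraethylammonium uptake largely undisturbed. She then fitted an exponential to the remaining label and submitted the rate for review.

This rate cannot yet serve as a baseline, because there is no bath without the second substrate. Both precautions concern entry. Low occupancy outside and undisturbed uptake leave open what the compound does once it reaches the cytoplasm. In OCT1-overexpressing cells, an added substrate can slow exit enough to leave about double the probe within two minutes. Support for that magnitude is limited to one combination, and large oocytes with a mouse transporter may differ in timing, size or direction.

The essential repair is a matched comparison. She should load one batch identically, wash twice, and split it between plain and supplemented baths. She should measure retained label at zero, 30 seconds, and 2, 5 and 10 minutes, continuing longer if release is slow. Water-injected oocytes loaded to a similar level will reveal loss that is independent of Oct1.

At each time, she should divide supplemented retention by plain retention. Values above one indicate inhibited release, and values below one indicate stimulation. In either case, the baseline must come from the plain bath.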